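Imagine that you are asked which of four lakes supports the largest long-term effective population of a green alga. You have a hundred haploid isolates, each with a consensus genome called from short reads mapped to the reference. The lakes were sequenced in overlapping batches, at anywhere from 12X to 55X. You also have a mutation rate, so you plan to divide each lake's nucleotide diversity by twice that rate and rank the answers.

Most people would start by keeping only sites called in every isolate. But variable sites fail most often, so diversity shrinks, and your population sizes shrink with it. Using everything misleads too, because shallow genomes look falsely alike. So choose genomes. Plot distance to a panel equally related to all lakes against depth, and keep isolates where the curve has flattened. Within each lake, average pairwise differences per jointly called site, then convert. If a lake lacks two deep isolates, report only its ratio to depth-matched isolates from a well-sampled lake.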